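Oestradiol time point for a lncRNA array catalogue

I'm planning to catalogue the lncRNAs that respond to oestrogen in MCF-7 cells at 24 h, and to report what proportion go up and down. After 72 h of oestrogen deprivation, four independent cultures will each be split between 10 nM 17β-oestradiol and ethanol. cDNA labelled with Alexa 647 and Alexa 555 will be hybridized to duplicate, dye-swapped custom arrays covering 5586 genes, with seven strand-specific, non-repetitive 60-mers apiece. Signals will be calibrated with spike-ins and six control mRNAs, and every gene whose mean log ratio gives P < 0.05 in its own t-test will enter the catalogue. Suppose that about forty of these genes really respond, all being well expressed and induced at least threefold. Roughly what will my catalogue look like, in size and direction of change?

Each array spot reports the fluorescence of whatever labelled cDNA binds there, so a ratio reflects RNA abundance together with labelling, hybridization and culture noise. The forty real responders should stand out. A threefold induction is about 1.6 log2 units, and with a rough between-culture standard deviation of 0.3 to 0.4, four pairs give t values around 8 to 11, well above the required 3.18.

Dye bias or cross-hybridization could mimic a response. However, the dye swaps largely cancel the former, and seven non-repetitive probes per gene make it unlikely that a stray transcript will dominate a gene's signal. Neither should contribute many entries or displace the strongest hits.

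The larger problem appears on asking what would happen if oestradiol did nothing. Testing 5586 genes at P < 0.05 would still produce about 280 entries, split roughly equally between up and down. Spike-ins and dye swaps do not reduce this rate, because it is set by the threshold. With forty real responders, the remaining 5546 genes still supply about 277 false entries, roughly seven for every true one. Correlated noise or a small normalization offset could shift their number and balance, and treating duplicate arrays as independent cultures would inflate the count.

The catalogue should therefore contain roughly 320 genes, about 180 up and 140 down, or 56% against 44%. Nearly nine in ten entries, including essentially every apparently repressed gene, will be false, and the proportions will conceal a response that is entirely induction. The largest fold changes should mostly be real. The better analysis averages the dye swaps within each culture, uses a moderated t-test that shares variance information across genes, and controls the false discovery rate at 5%, ideally also requiring a twofold change. That should leave close to forty genes, virtually all induced.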